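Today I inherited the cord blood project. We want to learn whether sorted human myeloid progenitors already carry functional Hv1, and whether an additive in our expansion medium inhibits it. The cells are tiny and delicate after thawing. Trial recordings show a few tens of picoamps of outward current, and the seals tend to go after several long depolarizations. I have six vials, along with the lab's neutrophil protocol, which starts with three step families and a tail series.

That protocol could use up each cell before any additive arrives. Its tail series would mislead me too, since a little unsubtracted leak makes a small proton current appear to reverse too close to zero.

What I need first is a measurable signal. With impermeant ions and strong buffers (pH 6.2 internal, 7.4 external), I will run two-second ramps from −60 to +150 mV, resting at −80 mV and repeating every 15 seconds. For each trace, corrected current is I − (aV + b), with a and b fitted over −60 to −30 mV, provided that region is straight and subthreshold. I will average three settled values around +145 mV.

Next I need identity. Lowering bath pH to 6.4, 6.2 and 5.7 should reversibly raise threshold and reduce current. Stable cells that do this, with signal clearly exceeding correction error, qualify without a reversal value. Pilot drift will set my cutoffs, since these rules are untested here.

Then comes one additive concentration at pH 7.4, scored against baseline and time-matched vehicle, and finally 200 µM ClGBI. A reduction could mean block or altered gating.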